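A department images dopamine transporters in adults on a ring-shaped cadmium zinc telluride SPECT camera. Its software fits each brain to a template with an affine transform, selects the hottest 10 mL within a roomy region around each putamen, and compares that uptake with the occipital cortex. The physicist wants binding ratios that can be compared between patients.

Taken as they stand, these ratios would overstate binding in small heads. For intracranial volume V, the native-to-template determinant DET, computed in millimeters, is proportional to 1/V. Native striatal volume follows roughly V^0.4, hence DET^−0.4. Registration multiplies this by DET, leaving DET^0.6. A constant 10 mL therefore captures a smaller, hotter fraction as heads get smaller.

To hold that fraction steady, average the hottest **10 mL × DET^0.6**, and rebuild the normal limits. Evidence across cameras and reference regions is thin, so confirm that normal ratios now depend less on DET.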